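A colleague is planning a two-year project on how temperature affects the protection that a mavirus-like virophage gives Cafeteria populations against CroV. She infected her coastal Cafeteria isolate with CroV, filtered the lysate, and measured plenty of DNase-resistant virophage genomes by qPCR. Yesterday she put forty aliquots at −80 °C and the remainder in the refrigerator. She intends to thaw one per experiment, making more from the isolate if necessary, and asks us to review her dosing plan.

Counts like hers arise when CroV reactivates virophages in the host genome and their DNA is packaged into particles. The counts do not establish infectivity, which free particles reportedly lose on freezing. Her thawed doses could therefore give no protection at any temperature. Returning to the isolate could yield a different virophage mixture each time.

She should freeze cloned cells carrying the integrated virophage instead.

1. Within two weeks, pass the refrigerated remainder twice through 0.22 µm filters to remove CroV.
2. Add several doses to a host lacking inducible virophages, without CroV. For one week, transfer 1 ml into 20 ml of fresh medium every second day.
3. Run qPCR on washed cells for polymerase B, since integrase also occurs in inactive remnants. Calculate copies per genome as 2^(−ΔΔCt), using a host reference gene and a one-copy calibrator, or use standard curves.
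4. Choose cultures at 0.1–0.3 copies, where most carriers should have just one. Seed several 96-well plates at 0.3 cells per 200 µl well, grow for a week, and screen by qPCR.
5. Cryopreserve positive clones and unmodified host by a tested protocol. Keep CroV at 4 °C, renewing it every few months.
6. Before experiments, expand a thawed clone to 7 × 10⁵ cells/ml and add CroV at a multiplicity of infection (MOI) of 0.01–0.1. Once at least 90% have died, filter twice and count DNase-resistant genomes, which can overstate infectious particles five- to tenfold.
7. Expect little virophage, so amplify once in unmodified host, with virophage at MOI 0.01 or lower and CroV at 0.1. Higher virophage doses can inhibit CroV. Harvest likewise, refrigerate, and use within two weeks.

Before starting, she should recover a vial with replicate inductions and a CroV-infected unmodified control, confirm CroV dependence, and sequence the product. Evidence for freezing damage is thin, so her aliquots are worth testing against refrigerated material. Recovery after years is undocumented, so she should also recheck the cell bank periodically.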